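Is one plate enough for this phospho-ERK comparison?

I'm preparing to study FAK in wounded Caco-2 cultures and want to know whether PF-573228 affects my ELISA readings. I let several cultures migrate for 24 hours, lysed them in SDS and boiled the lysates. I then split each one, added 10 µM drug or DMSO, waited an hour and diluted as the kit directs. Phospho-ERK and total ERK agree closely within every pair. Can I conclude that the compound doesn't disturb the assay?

Phospho-ERK levels shift after drug treatment because working kinases and phosphatases keep adding and removing phosphate. In intact Caco-2 cells, PF-573228 can tip that balance upward within an hour and leave it high the next day, even though FAK phosphorylation and migration decrease. That is why treating live cultures calls for more than one harvest.

You added the compound after boiling in SDS. The enzymes were already denatured, so no signaling response could occur, and your straightforward reading is correct.

For each lysate, divide the drug-spiked result by the DMSO result, separately for phosphorylated and total ERK, and multiply by 100. Confirm that the readings lie within the standard curve and that recovery meets your usual acceptance limits. If so, report no detectable interference at that concentration. This control needs no time course or FAK blot.

When you move on to dosing living cells, check the direction at 1 and 24 hours against matched vehicle, since findings differ between systems and include decreases and flat responses.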